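**Study guide: cancellation**

Opposite responses can add up to apparent inactivity.

Under alternating current stimulation, a neuron may fire at two moments half a cycle apart. Standard timing scores treat spikes as arrows on a clock face, so the two sets cancel and the cell seems unresponsive.

During depletion of dendritic cells from inflamed lungs, conventional types decline while inflammatory types accumulate. A count that includes both barely moves, although the depletion works. Each measurement combines groups that needed separate inspection.

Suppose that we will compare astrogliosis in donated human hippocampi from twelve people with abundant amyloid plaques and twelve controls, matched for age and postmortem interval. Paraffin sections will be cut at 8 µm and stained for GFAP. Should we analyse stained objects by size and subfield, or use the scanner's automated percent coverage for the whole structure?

The automated figure also pools populations that could offset each other.

| Summary | One part | Opposing part |
|---|---|---|
| Timing score | First peak | Opposite peak |
| Cell count | Inflammatory gain | Conventional loss |
| GFAP coverage | Clusters at plaques | Possible loss elsewhere |

In amyloid mice, coverage can fall below wildtype and conceal focal gliosis. Evidence across labs is mixed, so treat this as a possibility to check in humans.

Take the first approach, keeping the total too. Threshold once, size-filter that mask, and report total and clustered coverage in each subfield to see whether they diverge. The 1400 µm² starting cutoff comes from 40 µm mouse sections, so recalibrate it to exclude most single astrocytes in your material before comparing groups.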